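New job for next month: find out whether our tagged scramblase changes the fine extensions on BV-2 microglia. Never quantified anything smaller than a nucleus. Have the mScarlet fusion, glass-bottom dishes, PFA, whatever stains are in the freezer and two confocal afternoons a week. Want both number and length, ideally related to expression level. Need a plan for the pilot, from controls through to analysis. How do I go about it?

I'd measure the extensions with an independent membrane marker and use mScarlet for expression, since otherwise brighter cells will seem to have more. Coexpress GFP-CAAX with either your fusion or an mScarlet-tagged surface protein that doesn't induce extensions, and include cells with marker only. BV-2 cells transfect poorly and activate easily, so use lentivirus if delivery is inefficient. Fluorescent WGA at 5 µg/ml for 10 minutes is a possible freezer alternative. Phalloidin can miss actin-poor strands, and DiI can miss the thin tubules some membrane proteins induce, which would hide an effect.

Spend the first week checking detection. Plate sparsely, keeping coating and serum constant. Trace a few cells independently in both channels to check that the marker reaches every tip visible in mScarlet. If it falls short, try NBD-C6-sphingomyelin instead of the green marker, or trace mScarlet in both groups at matched brightness. Compare mScarlet counts and lengths in both groups live, then after 15 minutes in warm 4% PFA without detergent. If either falls, work live.

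Use a 60x or 63x oil objective, roughly 80 nm pixels and 0.3 µm steps starting at the glass. Scan channels sequentially, letting the cell body saturate in green but keeping mScarlet unsaturated at fixed settings.

Aim for 20 to 30 isolated cells per group in each of three independent experiments, chosen without regard to shape. Trace blinded files in Fiji with SNT, from cell edge to tip, using a preset minimum such as 1 µm. Plot number and median length per cell against background-subtracted mScarlet intensity, and compare groups using experiments as your replicates. A short movie will distinguish growing filopodia from retraction fibers.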